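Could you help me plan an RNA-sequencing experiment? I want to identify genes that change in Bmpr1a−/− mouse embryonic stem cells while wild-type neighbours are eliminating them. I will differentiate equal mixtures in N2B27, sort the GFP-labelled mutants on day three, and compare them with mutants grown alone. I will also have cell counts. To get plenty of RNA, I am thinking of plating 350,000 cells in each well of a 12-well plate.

Wild-type cells remove Bmpr1a−/− cells less effectively as these cultures become more crowded. At your density, you could sequence mutants that are experiencing little competition and miss the response you want. Get your RNA by pooling more wells, starting from 40,000 cells of each genotype per well.

Because other groups' results are mixed, run a counting pilot before paying for libraries. Plate triplicate equal mixtures at totals of 40,000, 80,000, 160,000 and 320,000, with monocultures at each total. Replace the N2B27 daily and count on days three and four. Divide final mutant number by seeded mutant number, then divide that expansion in coculture by the monoculture value. A ratio below one indicates elimination, and a rise with density means crowding weakens it in your hands.

If every ratio is near one, check differentiation and medium before sorting anything. Otherwise, choose a density with clear elimination and healthy monocultures, use it for both sequencing arms, and pool wells within each biological replicate until you have enough material.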